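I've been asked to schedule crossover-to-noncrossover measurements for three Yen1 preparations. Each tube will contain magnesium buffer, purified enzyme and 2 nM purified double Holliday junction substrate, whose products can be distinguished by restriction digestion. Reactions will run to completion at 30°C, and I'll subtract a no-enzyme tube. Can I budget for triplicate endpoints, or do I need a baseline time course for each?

Subtracting an untreated sample makes me pause, since it fails when the treatment competes with the background for a continuing supply of precursors. In ndt80Δ yeast, fresh breaks keep feeding noncrossover formation. An induced nuclease probably diverts some of those intermediates, so subtraction hides its noncrossovers and makes it look crossover-specific.

That requires a second route that is busy making product. My tubes have one dose of finished junctions, with nothing to generate young intermediates and no repair proteins to process them. Any product contaminating the substrate is present equally with and without Yen1, so it subtracts correctly.

Endpoints will do. I'll set up three reactions per preparation and three blanks, twelve tubes altogether, subtract the mean blank from each product class, and divide net crossovers by net noncrossovers.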